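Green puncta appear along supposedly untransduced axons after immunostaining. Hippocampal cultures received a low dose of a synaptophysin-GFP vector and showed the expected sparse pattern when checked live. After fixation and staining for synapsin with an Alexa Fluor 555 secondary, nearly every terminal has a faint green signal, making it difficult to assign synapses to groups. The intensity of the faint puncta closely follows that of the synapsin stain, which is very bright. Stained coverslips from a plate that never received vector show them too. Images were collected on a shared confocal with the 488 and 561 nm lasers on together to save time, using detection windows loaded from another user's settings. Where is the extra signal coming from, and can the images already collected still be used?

The extra signal is almost certainly Alexa Fluor 555 bleeding into the green channel. It tracks synapsin and appears without vector, and with both lasers on, a green window extending too far toward red will collect emission from such a bright stain.

Reimage sequentially, with 488 nm excitation and detection at about 500 to 535 nm, then 561 nm and about 570 to 620 nm. Switching between lines keeps the channels aligned. On a stained no-vector coverslip, the green puncta should largely vanish with the 561 nm laser off. If they persist with the narrower window, check for contamination with a green secondary, and use Alexa Fluor 647 next time.

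The existing images may be recoverable if neither channel is saturated:

- Image stained no-vector coverslips with exactly the original settings, which should be in the file metadata.
- Subtract background and fit green against red intensity. The slope is your bleed-through fraction.
- Subtract that fraction of the red image from each green image, then set the GFP threshold from corrected no-vector controls.
- Check an unstained GFP coverslip for leakage into red, which would inflate synapsin measurements at transduced terminals.

Validate the correction on a few fields imaged both ways. Bright GFP terminals should be easy to assign, but reimage if many are borderline, since excluding them could bias your comparison.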